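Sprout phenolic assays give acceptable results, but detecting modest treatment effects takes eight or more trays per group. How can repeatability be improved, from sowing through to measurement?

My best bet is that most of the scatter arises between trays, particularly in which sprouts get harvested. To check, extract three portions of powder from each of four control trays and read each in triplicate, then tackle whichever step varies most.

1. Sow one seed lot, graded by size, with a fixed density, soak time and weight of water.
2. Put every treatment on each shelf, randomise positions and include shelf and run as blocks in the analysis.
3. Record germination daily and fix both the harvest stage and collection rule. Early and late germinators can differ chemically at the same stage, so collect the whole tray's output rather than stopping at a target weight. If picking spans a week or so, weigh and assay early and late picks separately, since a varying mix adds scatter. Compare treatments within each, with tray as a random effect, and pool only if their composition and responses are similar.
4. Cut at the same hour, pool at least 30 to 50 sprouts per sample, and treat roots and seed coats consistently.
5. Freeze immediately, freeze-dry and mill the entire sample.
6. Extract 50 mg twice with 1 mL of 80% methanol, sonicating cold for 15 minutes, with treatments balanced across batches.
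7. Run a pooled reference powder in every batch. Keep Folin timing constant, or add an internal standard for HPLC.

Aim for CVs below 3% between readings and about 5% between extracts. Four trays per group detect only differences of about 2.4 standard deviations, so if your tray CV is already 10%, eight trays is normal for a 15% effect.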